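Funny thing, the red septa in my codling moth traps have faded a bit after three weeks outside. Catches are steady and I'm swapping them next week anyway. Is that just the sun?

Yes, that's almost certainly just sunlight and weather fading the dye in the rubber. Colour doesn't tell you how much pheromone is left, and three weeks is within the usual life of a red septum, though they run down faster in hot weather. With steady catches, there's no reason to distrust your counts or change them early.

Swap them next week as planned, using gloves or forceps, and carry the old ones out of the orchard so they don't compete with the traps. Note the date too, since fresh lures can cause a brief rise in catch that looks like a new flight.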